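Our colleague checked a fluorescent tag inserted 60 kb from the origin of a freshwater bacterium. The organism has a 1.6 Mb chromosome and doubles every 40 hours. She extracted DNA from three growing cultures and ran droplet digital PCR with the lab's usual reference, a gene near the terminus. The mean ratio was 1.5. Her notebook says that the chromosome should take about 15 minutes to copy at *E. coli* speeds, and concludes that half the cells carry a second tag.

**Review.** The weak step is the borrowed fork speed. A single insert reads 2^[(C/τ)(x_reference − x_insert)], where C is replication time, τ is doubling time and x runs from 0 at the origin to 1 at the terminus. Nobody measured C here. If copying occupies about 60 percent of a doubling time, one tag explains her result.

She should choose a single-copy gene within 10 kb of the tag, outside the homology arms and absent from the vector, and duplex the two assays. With λ = −ln(negative droplets/total droplets), copy number is λ_tag/λ_neighbor.

She also needs replicate wild-type cultures harvested at the same stage. Native insertion site/neighbor gives her baseline, provisionally 1.0–1.2. Neighbor/terminus, measured in both strains, reveals the positional bias. Evidence on its size across species is thin, so her own controls must set the range.

A tag at baseline, with neighbor/terminus similarly raised in both strains, supports one copy. A reproducible excess warrants testing for backbone and extra insertions. PCR across the locus should confirm the structure.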